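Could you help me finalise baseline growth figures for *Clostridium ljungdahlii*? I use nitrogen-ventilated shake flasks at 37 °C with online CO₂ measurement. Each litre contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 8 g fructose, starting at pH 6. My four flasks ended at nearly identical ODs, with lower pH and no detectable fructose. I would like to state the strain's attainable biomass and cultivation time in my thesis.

Run the culture again with added iron(II), alongside your present medium, before quoting either figure. Start with 35 µM, or 9.7 mg/L iron(II) sulfate heptahydrate. Demand is roughly 5 µmol per gram of fructose, so you need about 40 µM, while your ingredients may supply only around 5 µM.

Cells lacking iron still finish their sugar, but build little biomass along the way. Matching flasks cannot reveal this, and acidification makes a tempting explanation. Even at 5 g/L fructose, expect the shortage to roughly double cultivation time.

1. Plot your existing CO₂ transfer rates. An exponential climb followed by a sharp fall indicates carbon exhaustion. A long plateau with fructose remaining suggests another limit.
2. Run a fructose-free flask, avoiding sugar carryover. Any early peak it shares with your cultures comes from the complex ingredients.
3. Double yeast extract and tryptone, separately and together. A delayed plateau suggests that they carry the scarce nutrient.
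4. Add iron and other candidate nutrients individually, using one preculture. Compare iron salts at equal metal concentration to exclude counter-ion effects. If nothing helps, test pH and product inhibition.
5. Titrate 0, 5, 10, 20 and 35 µM iron. Fit cumulative CO₂ at plateau onset, in mmol/L, as a + b × added iron. Leave out flasks without a plateau, since they give only lower bounds. Background iron is approximately a/b. Assuming two CO₂ per fructose, you expect 89 mmol/L in total, so the required supplement is (89 − a)/b µM.
6. Confirm at that dose that the rate rises until fructose is gone. Then remeasure biomass and time for your thesis, stating the iron addition.

Trust your titration over my starting dose, which rests on limited evidence from one strain and single ingredient lots. Recheck it if you change lots or move to sealed bottles, where more CO₂ may be refixed.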